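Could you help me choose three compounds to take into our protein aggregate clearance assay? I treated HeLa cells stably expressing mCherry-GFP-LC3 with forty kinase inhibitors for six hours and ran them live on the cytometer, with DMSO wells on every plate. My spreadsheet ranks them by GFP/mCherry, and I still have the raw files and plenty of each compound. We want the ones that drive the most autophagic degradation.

Rebuild the ranking first. Within six hours, mCherry can fall almost as much as GFP, so dividing may cancel your best responses.

Repeat the treatments alongside cells expressing mCherry-GFP without LC3. For each line and channel, calculate F = treated median / same-plate DMSO median, then score 1 − F(LC3 line)/F(control line). The GFP score measures autolysosome formation, and the mCherry score measures degradation.

Shortlist by GFP loss beyond vehicle variation, then take the three with the strongest reproducible mCherry loss. Results differ between labs, so check whether starvation lowers mCherry in your HeLa cells.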